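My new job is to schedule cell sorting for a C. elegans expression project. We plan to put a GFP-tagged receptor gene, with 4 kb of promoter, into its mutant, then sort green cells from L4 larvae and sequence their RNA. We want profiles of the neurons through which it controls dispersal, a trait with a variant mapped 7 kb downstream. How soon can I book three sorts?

The date depends on having the right line, and this one separates a gene from DNA that apparently regulates it. I could tack on the variant region, but that only restores the part that differs among strains. Shared elements farther away would never have appeared on the map. Without them, GFP might miss the dispersal neurons, and I would get three consistent profiles of the wrong cells.

So I can't size the transgene from the interval. Behavioral rescue of exp-1 works with about 70 kb and fails with single fosmids, probably owing to enhancers or silencing, and I should check for that here. I'll start with overlapping fosmids carrying the tagged gene and 25–40 kb on either side, at 10 ng/µL each. Single fosmids, the short construct and marker alone will go in alongside, with three lines each. I'll trim afterward, and book the sorter once a line rescues dispersal.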